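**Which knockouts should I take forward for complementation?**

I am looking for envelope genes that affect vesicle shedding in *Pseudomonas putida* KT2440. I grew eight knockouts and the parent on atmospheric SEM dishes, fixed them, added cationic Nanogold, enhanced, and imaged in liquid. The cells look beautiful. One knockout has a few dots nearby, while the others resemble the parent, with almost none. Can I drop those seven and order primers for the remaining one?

**Best answer**

Keep all eight for now. Gold can produce beautiful cells while barely revealing vesicles, likely because each vesicle picks up so little metal. An overproducer could therefore look just like your parent.

Repeat your preparation, then stain the lipid after enhancement. Budget two days and use a hood. Rinse in 0.15 M cacodylate with 2 mM calcium chloride, pH 7.4, and follow each treatment below with distilled water washes.

1. Give the dishes 20 minutes in that buffer containing 2% osmium tetroxide and 1.5% potassium ferricyanide.
2. Add filtered 1% thiocarbohydrazide for 20 minutes.
3. Switch to 2% aqueous osmium tetroxide for 30 minutes.
4. Leave them overnight in 2% uranyl acetate at 4 °C.
5. Finish with 0.4% lead citrate for 2 minutes.

Image under 10 mg/mL glucose at 30 kV, and choose candidates from the new counts, expressed per cell and per 100 µm².

Support for this modified NCMIR stain is qualitative and comes from another species. Before rejecting any gene, check that purified vesicles show up, and stain a medium-only dish so you can recognize precipitates.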